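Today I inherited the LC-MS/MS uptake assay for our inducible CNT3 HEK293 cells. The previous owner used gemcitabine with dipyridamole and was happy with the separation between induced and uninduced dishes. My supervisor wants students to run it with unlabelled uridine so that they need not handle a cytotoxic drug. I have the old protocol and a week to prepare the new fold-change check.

I cannot assume the inhibitor carries over. Cells contain uridine of their own, which the spectrometer will count, whereas gemcitabine blanks are negligible. With uridine, dipyridamole can inflate controls enough to roughly halve the ratio, perhaps by blocking its exit, though that is unproven. I will test 5 µM dipyridamole against 50 nM nitrobenzylthioinosine (NBMPR) and no inhibitor, giving each its own uridine-free blanks to reveal retention. The students will get whichever yields the best induced/uninduced ratio without blank subtraction. I expect that to be NBMPR.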